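Dear student,

An enzymologist naturally assumes that solvent is harmless if every well gets the same amount. Yet where an assay relies on a dye glowing inside a molecular cage, routine amounts of DMSO crowd the dye out by sheer numbers. Every well starts dim, matched controls included.

A microbiologist similarly trusts a buffer just to hold pH. But concentrated MES, chosen for acidic cultures, can cut Bacillus's output of soap-like lipopeptides, perhaps itself or through an impurity, making acidity look unfavourable. Both have overlooked something added in bulk for convenience.

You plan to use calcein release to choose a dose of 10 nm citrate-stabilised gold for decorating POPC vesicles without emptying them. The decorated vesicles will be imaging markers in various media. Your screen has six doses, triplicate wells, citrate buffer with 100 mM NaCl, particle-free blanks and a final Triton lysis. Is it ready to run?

Your screen also has a bulk ingredient that never varies, so its influence will be credited to what does vary. Like DMSO, NaCl is matched across wells, and like MES, it could condemn a useful condition. The resemblance supplies no mechanism, but this gold is known to release dye in saline while decorating vesicles with negligible leakage in low salt. You could discard perfectly usable doses.

Your blank cannot warn you, because leakage needs salt and gold together. Add a sucrose series before starting, with the same vesicle batch, buffer and pH. Match both media to the measured internal osmolarity and give each its own blank. Confirm attachment by electron microscopy, then choose a dose separately for each medium.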